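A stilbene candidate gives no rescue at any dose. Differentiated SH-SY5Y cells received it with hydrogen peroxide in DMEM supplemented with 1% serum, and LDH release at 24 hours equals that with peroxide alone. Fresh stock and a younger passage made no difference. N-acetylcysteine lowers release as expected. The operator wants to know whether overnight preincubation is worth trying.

Possible cause: The treatment medium may be obscuring protection. N-acetylcysteine is effective in DMEM and Neurobasal alike, so its response does not exclude this.

Action: Before altering timing, replace the medium with serum-free Neurobasal-A containing 0.4% antioxidant-free B27 a day before challenge. Redetermine the peroxide dose, as damage may roughly double, then add stilbene and peroxide together for 24 hours.

Check: This effect has little independent support, so run 5 µM carnosic acid in both media at similar injury. If it fails in Neurobasal, review its stock and the injury level before rejecting the stilbene.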